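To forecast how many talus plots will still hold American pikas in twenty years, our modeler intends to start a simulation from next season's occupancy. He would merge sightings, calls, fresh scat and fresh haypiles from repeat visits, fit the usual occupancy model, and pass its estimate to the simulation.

The forecast would inherit an unstated assumption that every detection is real. Its starting occupancy drops by around a quarter when each sign has true and false detection probabilities, and neither starting point is proven more accurate.

He should grade observations as ambiguous or unambiguous and retain binary records by sign. Model detection as p_s where pikas live and f_s where they do not, with f_s zero for unambiguous records. Fit this with and without false positives, run the simulation from each estimate, and present both forecasts.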